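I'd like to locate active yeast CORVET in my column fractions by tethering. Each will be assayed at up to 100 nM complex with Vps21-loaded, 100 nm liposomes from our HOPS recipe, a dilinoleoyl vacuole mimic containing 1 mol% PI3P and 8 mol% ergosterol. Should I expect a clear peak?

You'd be searching for one target with conditions tuned to another, and anything that needs a stronger input then vanishes into the baseline. A stain optimised on marker-rich tumour cells misses most marker-poor ones in much that way.

HOPS is the easy target here, and your PI3P is too low for CORVET. Expect a nearly flat profile, which could persuade you to throw away good fractions.

Yeast CORVET needs about 10 mol% PI3P to tether efficiently. Remake the liposomes at that level, reducing PC to 37.6 mol%, and test any peak against Rab-free liposomes. Hold the rest of the dilinoleoyl vacuole mimic constant, since a stripped-down PC/PE mixture won't work even with the extra PI3P.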